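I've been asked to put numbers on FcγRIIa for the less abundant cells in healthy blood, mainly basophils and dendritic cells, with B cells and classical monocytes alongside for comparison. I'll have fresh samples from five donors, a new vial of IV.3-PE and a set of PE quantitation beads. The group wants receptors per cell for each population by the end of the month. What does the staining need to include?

I should block FcγRIIb with unlabeled 2B6 N297Q before IV.3 goes into any counting tube. Counting needs saturation, and at saturation IV.3 binds FcγRIIb on B cells. Without the block I risk reporting one receptor as the other. A fluorescence-minus-one (FMO) control won't rescue me, because a tube without IV.3 can't show where IV.3 sticks. Turning the antibody down would just undercount FcγRIIa.

The binding probably involves IV.3's antigen-binding site, though its Fc remains a possibility. I don't need to settle that, since 2B6 efficiently blocks the B-cell staining either way and leaves FcγRIIa-rich monocytes unaffected.

At the bench, I'll put the cells on ice with Human TruStain FcX, which preserves specific Fcγ receptor detection. Next I'll add 2B6 N297Q at 10 µg/mL for about 15 minutes. Without washing, I'll add saturating IV.3 for about 20 minutes. I can adjust those times and the no-wash step if needed.

Results aren't consistent from lab to lab, so I need to see how my vial behaves. On day one I'll prepare three Fc-blocked conditions in duplicate: IV.3 alone, 2B6 then IV.3, and FMO. I'll examine B cells, classical monocytes and both target populations. If blocked B cells sit above FMO, I'll titrate 2B6 and hunt for other background. If the monocytes lose much signal, I'll check the dose and specificity of the blocker. Otherwise, any target that drops by more than the scatter between duplicates keeps the block. This will tell me whether blocking helps, but not how IV.3 binds.

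I mustn't assume the B-cell effect carries over at the same size. Basophils have plenty of FcγRIIb yet bind IV.3 weakly, and that signal survives 2B6 and is attributed to FcγRIIa. For dendritic cells the size isn't established. I could drop the block for a population unchanged across several donors with this lot, but I'll run all five donors with it.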